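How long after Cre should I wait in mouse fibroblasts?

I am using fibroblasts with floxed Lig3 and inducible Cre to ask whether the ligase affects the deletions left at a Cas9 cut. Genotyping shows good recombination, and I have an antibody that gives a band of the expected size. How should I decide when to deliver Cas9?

Most people wait for a blank western, but a band can persist long after function has gone. In chicken DT40 cells, ligation collapses by days 2 to 3, and apoptosis starts before the band clears. That mismatch rests on one system and one antibody, and other labs' findings vary, so establish your own timing.

Prepare dialyzed whole-cell extracts daily while tracking apoptosis. Mix 0.5 to 2 µg with 50 ng of sticky-ended linear plasmid in 20 µl of 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. After an hour at 25°C, deproteinize and separate on agarose. Divide circles, dimers, and multimers by total plasmid signal, then read residual activity from diluted control extract.

In DT40 this mostly measures LIG3, even though LIG1 and LIG4 repair breaks in cells. Test that specificity with ligase-deficient mouse extracts, and confirm that purified LIG3 restores joining. Then fit cutting and harvest between the loss of activity and the rise in death, whether or not the band remains.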